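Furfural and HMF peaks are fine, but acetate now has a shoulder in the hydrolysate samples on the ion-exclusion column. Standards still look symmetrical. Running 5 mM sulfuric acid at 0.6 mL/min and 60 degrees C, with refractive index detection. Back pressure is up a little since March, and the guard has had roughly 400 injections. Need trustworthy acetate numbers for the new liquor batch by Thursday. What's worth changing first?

Change the column temperature first. With symmetrical standards, the likeliest cause is a hydrolysate component eluting beside acetate. Levulinic acid runs just after it, while formic acid and glycerol run before it. Try a sample and standards at 45 and 65 degrees C, if your column allows, and keep whichever separates better. If neither does, try 10 mM acid or 0.4 mL/min.

Sample load or matrix is next likeliest, so inject a fivefold dilution in mobile phase, filtered at 0.2 µm. A shoulder that disappears suggests overload or a pH mismatch, while one that keeps its proportion suggests coelution. Spiking with the suspected compounds will help identify it.

The guard is due for replacement after 400 injections and rising pressure, so fit a spare before final calibration. I wouldn't expect that to cure the shoulder, since a bad guard usually distorts standards too.

For Thursday, recalibrate under the final conditions and check that two dilutions agree and an acetate spike recovers at about 95 to 105%. Good recovery won't exclude a hidden peak, so you still need separation. Furfural and HMF will shift too, so allow enough run time to keep them out of the next injection.

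If the shoulder persists, use an enzymatic acetate kit with sample blanks, or GC-FID. Order the kit today if you don't have one.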